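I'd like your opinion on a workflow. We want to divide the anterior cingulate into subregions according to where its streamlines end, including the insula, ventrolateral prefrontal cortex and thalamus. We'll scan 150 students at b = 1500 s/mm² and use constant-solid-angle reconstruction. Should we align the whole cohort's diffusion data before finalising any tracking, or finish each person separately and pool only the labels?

Your labels come from a contest among destinations, and some can be reached only across a stronger competing signal. When a method follows whatever is strongest, those destinations lose regardless of whether they are connected.

Fibers bound for the insula and ventrolateral cortex cross large anterior–posterior bundles, which dominate the local orientation functions and draw streamlines away. Their cingulate territories would shrink or be assigned to other targets. Pooling labels would preserve the error, because most participants would share it.

Take the first route, since the correction needs the cohort's orientation data. Make an unmodified run, and see whether lateral streamlines are sparse and the crossing points mostly front to back. If so, use a few hundred corresponding directions to compute the between-person standard deviation of amplitude at each voxel in that deep frontal white matter. Divide each native amplitude by its matching deviation, avoiding the poorly aligned gray–white boundary, and retrack with the same parameters. Check recovered paths against tracer anatomy and report both parcellations. The supporting evidence is limited, and doesn't extend to multi-tissue deconvolution.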